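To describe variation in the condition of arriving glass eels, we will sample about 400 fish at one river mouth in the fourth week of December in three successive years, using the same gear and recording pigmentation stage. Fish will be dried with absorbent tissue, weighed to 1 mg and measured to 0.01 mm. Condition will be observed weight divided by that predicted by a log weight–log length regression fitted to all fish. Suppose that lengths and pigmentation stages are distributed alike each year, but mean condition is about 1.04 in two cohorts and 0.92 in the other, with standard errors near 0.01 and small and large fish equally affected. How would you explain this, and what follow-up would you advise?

Let's start with what we measure, which is wet mass at a given length. The ratio of 0.92 to 1.04 makes one cohort about 12% lighter, or roughly 35 mg in a 300 mg eel. The gap is about eight times its standard error.

Could our pooled regression create that? If cohorts had different slopes, the gap would change with length, and if they occupied different size ranges, a misfitted line could masquerade as condition. But lengths are alike, and small and large fish are equally affected. We have essentially parallel lines with one shifted down, which this index handles well.

What else moves the balance? Water does, both on and in the fish. Blotting differences might contribute a few milligrams, but 35 mg would mean leaving a sizeable drop on every fish in two years. Body water also falls as glass eels develop, but matching pigmentation stages makes that an unlikely main cause. Provided holding and measurement were alike, equally conditioned cohorts should all sit within about 0.02 of 1.00.

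Then we should ask how far one week represents a year. Eels arrive in pulses, so we could have caught a lean pulse. Matching date, gear and stage limits that concern, although our claim strictly covers late-December arrivals.

So we read this as a real difference in condition between cohorts. Glass eels feed little and live on reserves built as larvae, so the likeliest explanation is poorer ocean feeding or a costlier journey, though these data can't separate the two. We would follow up with dry mass and lipid or energy content at a given length to confirm lower reserves, otolith growth patterns for larval history, and sampling across the season and at a second estuary. Comparisons with ocean productivity and currents will need more than three years.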